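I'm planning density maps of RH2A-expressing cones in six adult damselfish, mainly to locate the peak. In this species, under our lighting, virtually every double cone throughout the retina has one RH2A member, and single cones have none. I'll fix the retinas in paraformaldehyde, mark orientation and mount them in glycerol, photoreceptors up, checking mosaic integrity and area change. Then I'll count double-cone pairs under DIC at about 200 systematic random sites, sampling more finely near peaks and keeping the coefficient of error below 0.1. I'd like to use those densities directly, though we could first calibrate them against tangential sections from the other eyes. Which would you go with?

With one RH2A member in virtually every double cone and none in single cones, each pair counted stands for one cell of interest. DIC cannot identify an opsin, but it does not have to here. Regional or lighting-dependent expression would have been my concern, and you have the relationship throughout the retina, in this species, under your conditions.

That leaves what the preparation does to the number of pairs per unit area. Paraformaldehyde preserves the mosaic but can shrink it, raising apparent density. Glycerol clears the tissue but can also change its dimensions. You are already checking area change, and uniform shrinkage would rescale the map without moving its peak. Local distortion could matter more, especially near relieving cuts, but stretching or tearing severe enough to create a false peak should show in your inspection of the mosaic.

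Glycerol also reduces refractive contrast, though double-cone inner segments are large, distinctive profiles that should remain readable under DIC. Mounting photoreceptors upward exposes them to the coverslip, and removing the pigment epithelium can pull some away. Both kinds of damage would appear as flattened patches or gaps in an otherwise regular pattern, so the same inspection covers them. Flattening loses the eye's natural axes, which your orientation mark preserves.

About 200 systematic random sites should capture the broad topography. A coefficient of error below 0.1 speaks to the overall estimate more than to peak position, but the finer sampling addresses position directly, and six fish will show how consistent it is.

Tangential sections would bring their own changes through embedding or freezing, knife compression and oblique cuts through a curved sheet. They would also come from different eyes, at imperfectly matched locations. If the two methods disagreed, I could not assign the discrepancy to the wholemounts, and a single calibration factor would leave the peak exactly where it was.

I would use the wholemount double-cone densities directly, counting one RH2A cone per pair, and skip the sections.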